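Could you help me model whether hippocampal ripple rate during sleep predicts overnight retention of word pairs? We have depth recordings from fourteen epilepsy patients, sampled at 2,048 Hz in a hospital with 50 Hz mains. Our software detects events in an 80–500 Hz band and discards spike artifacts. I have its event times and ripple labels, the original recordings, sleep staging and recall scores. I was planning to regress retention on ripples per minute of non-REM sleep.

Your predictor needs checking before you fit anything. Detection in that band does not establish that an event oscillates there. A brief 70 Hz burst spreads energy past 80 Hz, crosses the threshold and, being no spike, is accepted. Such bursts can make up roughly one detection in five. That figure is uncertain and varies between people, so it could change your patients' ranking and let a gamma association pass for a ripple effect.

First, return to the original files and extract an unfiltered second centered on each event. Use the Hilbert envelope of the filtered version solely to time it. Calculate a Stockwell transform of the raw segment, using a Gaussian window whose standard deviation is 1/f seconds at each frequency f, and read power where the envelope is highest.

Next, seek the high-frequency peak from 60 to 500 Hz. Starting at 80 Hz would recreate the error even with raw data. Inspect higher frequencies for peaks suggesting sharp artifacts.

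Then establish that the peak stands apart from slower activity. The lowest power between 40 Hz and the peak must be under 0.8 times peak power. Peak power must also exceed half that of the nearest local maximum below this trough. Both conditions should hold across the envelope's half-maximum width. Treat the cutoffs as provisional, and tune them on your power scale against events you have inspected.

Assign peaks under 80 Hz to gamma, those from 80 to under 250 Hz to ripples, and those at 250–500 Hz to fast ripples, noting any second peaks. Draw a frequency histogram for each patient. Crowding or a cliff at 60 Hz calls for lower peak and trough floors, if mains interference permits. Raw cycle spacing helps settle doubtful events.

Finally, calculate all three non-REM rates per channel. Regress retention on the corrected ripple rate, and examine gamma separately before claiming that any association is specific to ripples.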